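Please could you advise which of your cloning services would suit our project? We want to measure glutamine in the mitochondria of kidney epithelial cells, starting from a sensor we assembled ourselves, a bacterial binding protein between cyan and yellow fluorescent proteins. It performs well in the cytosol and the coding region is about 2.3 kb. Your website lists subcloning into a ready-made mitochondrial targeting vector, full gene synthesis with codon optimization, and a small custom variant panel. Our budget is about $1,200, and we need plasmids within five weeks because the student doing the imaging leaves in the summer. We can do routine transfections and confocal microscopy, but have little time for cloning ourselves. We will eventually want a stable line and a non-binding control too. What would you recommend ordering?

I'd recommend subcloning into the ready-made mitochondrial targeting vector, and ordering the non-binding control in the same vector now. Your sensor already works in the cytosol, so codon optimization is unlikely to add much, and synthesizing 2.3 kb with two similar fluorescent protein genes can be slower and dearer. Ask for a quote covering both plasmids, fully sequenced and transfection grade, with a confirmed delivery date. If both won't fit within $1,200 and five weeks, get the sensor first.

Check your linkers before ordering, because a long flexible one can work in the cytosol yet prevent mitochondrial targeting. If either is well over 30 residues, use the variant panel now to add a version trimmed to about 30, as you have little time to reorder. That length is only a starting point for your sensor and shortening can alter FRET, so compare both versions for localization and response, and match the control's linkers to the one you keep.

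Send your plasmid, its sequence and the binding-site mutation you want, ideally one already shown to abolish binding in your protein. Specify an N-terminal presequence, preferably in two to four tandem copies because large sensors can import poorly, and make sure no bacterial signal peptide remains. Include a puromycin or G418 marker so that the same plasmid can make your stable line.

The control matters from the first experiment because the matrix is near pH 7.8, and pH changes can affect the yellow protein and mimic a glutamine response. When the plasmids arrive, image modestly expressing cells 24 to 48 hours after transfection, check localization against a far-red MitoTracker, and compare sensor and control during glutamine withdrawal and readdition of 2 to 4 mM. The student can work out that protocol now with the cytosolic sensor.

Keep any remaining money for later variants, which become useful if targeting is poor or the sensor proves saturated in the matrix. If you already know that it saturates well below 1 mM, include a weaker-binding variant in this order. Full synthesis is worthwhile mainly if you plan to make the stable line with lentivirus, where similar cyan and yellow sequences often recombine unless one is recoded.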